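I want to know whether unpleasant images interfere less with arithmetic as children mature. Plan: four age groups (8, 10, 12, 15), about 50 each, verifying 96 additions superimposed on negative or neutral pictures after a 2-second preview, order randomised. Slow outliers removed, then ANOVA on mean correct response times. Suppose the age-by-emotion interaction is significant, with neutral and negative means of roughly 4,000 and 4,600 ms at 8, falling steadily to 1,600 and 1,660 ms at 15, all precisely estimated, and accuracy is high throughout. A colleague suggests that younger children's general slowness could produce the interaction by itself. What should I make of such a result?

My first thought is that the colleague's mechanism is real: if unpleasant pictures lengthened everyone's responses by the same percentage, slower children would lose more milliseconds, and an ANOVA on raw times would show an interaction. So I need to see how much that could explain.

At 15, the cost is 60 ms on 1,600, or 3.75%. The same percentage at 8 would give 150 ms, yet the observed cost is 600 ms, or 15%. The youngest children are 2.5 times slower but suffer ten times the interference.

Could a fixed allowance for seeing and responding hide proportional slowing of the remainder? To equalise the percentages, I would have to subtract about 1,330 ms at both ages, leaving teenagers under 300 ms for the arithmetic. That seems implausibly large. With a rough allowance of 500 ms, the costs are still about 17% and 5%.

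I would therefore read this as a real decline in interference with age, beyond what general slowness predicts. I would confirm it on log response times, expecting the interaction to remain, and report the fall from 15% to about 4%. Whether it reflects better emotional control or more automatic arithmetic remains a separate question.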